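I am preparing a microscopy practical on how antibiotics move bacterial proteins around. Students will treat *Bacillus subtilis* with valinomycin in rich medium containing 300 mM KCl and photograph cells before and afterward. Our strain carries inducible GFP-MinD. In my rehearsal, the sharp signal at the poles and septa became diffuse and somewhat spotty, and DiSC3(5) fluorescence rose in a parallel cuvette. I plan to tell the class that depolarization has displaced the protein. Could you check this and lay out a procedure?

Your explanation is right. Expecting dispersal goes wrong for a protein such as MurG, which apparently needs no potential to bind and follows fluid membrane domains. Valinomycin clusters those domains, so MurG forms large foci much as it does with lipid II binders, and you have to examine the leftover signal to distinguish the drugs. Your reporter is MinD, whose membrane binding does depend on the potential. Loss of its normal pattern is the standard readout, and you can use it as planned.

1. Before the class, find a valinomycin dose that cuts exponential growth by 50–70% without lysis. Begin near 10 µg/mL, keeping the 300 mM KCl, since the drug needs high external potassium to depolarize.
2. Grow the strain at 30°C with just enough inducer to show clear poles and septa. Have it reach an OD600 near 0.3 as the session begins.
3. Split the culture. Give one half valinomycin and the other an equal volume of solvent, in the same high-potassium medium. Keep both shaking.
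4. Take samples at 10 and 30 minutes. Photograph them promptly after mounting, because cells left under a coverslip run short of oxygen and can lose their potential. Use identical exposures, and take a phase contrast image of each field.
5. Have students discard cells that have lost phase density, then classify the rest as having normal or disturbed polar and septal localization. Both diffuse and irregularly spotty cells count as disturbed, since MinD can detach or cluster.
6. Demonstrate the DiSC3(5) measurement alongside, with a cell-free cuvette to check for drug effects on the dye. This is a useful partner assay because MinD also responds to some drugs that leave the potential intact.

When the control keeps its pattern and both readouts change with valinomycin, students can conclude that depolarization delocalized MinD.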